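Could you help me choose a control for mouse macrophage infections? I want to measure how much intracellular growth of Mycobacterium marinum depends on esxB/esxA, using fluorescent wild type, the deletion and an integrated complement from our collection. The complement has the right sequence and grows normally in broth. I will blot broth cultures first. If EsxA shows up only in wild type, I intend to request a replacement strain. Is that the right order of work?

Put a macrophage infection ahead of that request. In Dictyostelium, such a complement can restore roughly wild-type growth although its broth blot shows no EsxA. Rescue at very low expression has been reported in mammalian cells too, but you need to test your own strain in your own cells.

Run all three strains together under your established macrophage conditions. Confirm similar starting loads, remove extracellular bacteria and suppress their growth, then compare fold change in fluorescence over independent infections. Record the blot as a separate result.

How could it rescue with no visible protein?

The reason is unsettled. Growth might require less EsxA than a blot can detect, or the bacteria might make more inside a host cell than in broth. Your decision does not depend on either explanation.

If growth falls short, recheck the construct and test for the envelope lipid PDIM by thin-layer chromatography before moving to another clone. If the complement consistently outgrows the deletion and comes near wild type, keep it as your macrophage growth control and skip the replacement.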